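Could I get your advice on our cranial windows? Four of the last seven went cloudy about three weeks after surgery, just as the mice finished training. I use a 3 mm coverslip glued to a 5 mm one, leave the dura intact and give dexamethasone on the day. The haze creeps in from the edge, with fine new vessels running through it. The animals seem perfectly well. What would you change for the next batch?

This sounds like dural thickening and tissue regrowth under the glass, so I'd first close the gap between the coverslip and dura.

- Add a second 3 mm coverslip with optical adhesive, making a plug about 300 microns deep.
- Keep the craniotomy snug, and thin the surrounding skull so the 5 mm glass sits flat.
- Hold the plug gently against the dura with a manipulator until the cement sets, without blanching vessels.
- Drill with frequent saline cooling and stop all bleeding before sealing, since heat and blood encourage scarring.

Lift one failed window under anaesthesia. A soft membrane confirms fibrosis, while a hard white shelf means bone regrowth. The deeper plug helps with both, and removing the growth and replacing the glass may rescue your trained mice.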